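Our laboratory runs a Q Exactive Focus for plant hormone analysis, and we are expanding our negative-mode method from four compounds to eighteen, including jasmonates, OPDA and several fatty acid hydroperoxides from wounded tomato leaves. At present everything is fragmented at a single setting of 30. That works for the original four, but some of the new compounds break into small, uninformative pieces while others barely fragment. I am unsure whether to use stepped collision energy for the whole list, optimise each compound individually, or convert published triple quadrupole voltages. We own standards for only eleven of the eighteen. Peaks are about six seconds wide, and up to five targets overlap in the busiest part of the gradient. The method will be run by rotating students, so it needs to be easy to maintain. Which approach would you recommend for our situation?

I would optimise individually and store one energy per compound in the inclusion list, which leaves students nothing to adjust. Triple quadrupole voltages convert too unreliably to be more than a guide.

Inject your eleven standards at NCE 10, 20, 30, 40 and 50, choosing the strongest specific fragment. Repeat with pooled wounded-leaf extract for the other seven, treating their identities as provisional. Reserve stepped energy, around 15/30/45, for anything too weak to optimise.

Use scheduled PRM at 17,500 resolution with a 50 ms maximum injection time, which should give at least twelve points per peak with five overlapping targets.

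Hydroperoxides usually need low energies and readily lose water in the source, so check their precursors survive in full scan first. Then add NCE 18, 22 and 24 for them. Oxylipin spectra often barely change below about 18 on the HF model. Your Focus may differ, but if 10 and 18 match, skip the settings between.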